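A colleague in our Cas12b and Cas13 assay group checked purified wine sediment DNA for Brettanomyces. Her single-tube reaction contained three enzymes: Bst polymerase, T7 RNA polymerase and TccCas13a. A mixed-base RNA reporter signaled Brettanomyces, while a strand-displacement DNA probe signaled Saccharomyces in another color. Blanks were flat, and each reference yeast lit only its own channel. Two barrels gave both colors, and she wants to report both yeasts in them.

Her interpretation is sound, and the report can go out.

A double positive deserves a second look when Cas12b shares a tube with a Cas13a reporter. Activated AapCas12b can cleave mixed-base RNA as well as DNA, making one organism look like two. Not every lab sees this, so anyone using that combination should test the Cas12b target alone against the RNA reporter.

Her reaction contains no Cas12b. The Saccharomyces color comes from a probe whose strands separate during amplification, which activates no reporter-cutting nuclease. Detecting Saccharomyces therefore cannot light the RNA channel by that route. Her ordinary controls also show that the reagents are clean and that the channels distinguish the reference yeasts.

She should keep TccCas13a and its mixed-base reporter, since moving to HheCas13a and poly(U) would cost a round of screening and fix nothing. She can subtract the blank in each channel, apply her established thresholds, and tell the winemaker that DNA from both yeasts was detected in those two barrels.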